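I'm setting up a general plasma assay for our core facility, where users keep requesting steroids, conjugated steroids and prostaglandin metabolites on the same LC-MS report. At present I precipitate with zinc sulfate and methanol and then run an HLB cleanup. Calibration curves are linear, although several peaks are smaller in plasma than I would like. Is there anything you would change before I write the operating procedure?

Those small peaks may mean that bound analytes are leaving with the precipitated protein, which linear calibration would not reveal. I would insert a protease step and resist the usual fix of phosphoric acid, since it can cost you recovery.

After adding internal standards, supplement every 500 µL of plasma with 10 µL of 20 mg/mL proteinase K plus 10 µL of 0.25 M CaCl2. Keep it on a fast shaker at 37 °C for 15 minutes. Then carry out your precipitation, and adjust the supernatant with water to around 25% methanol for HLB loading.

The gain has not been broadly confirmed, so let your own plasma decide. Run the old and new versions side by side, spiking either at the start or into the finished extract. The early-to-late ratio of raw areas, corrected for the portion carried forward, gives recovery and separates true loss from ion suppression. See whether endogenous peaks grow as well, and include a blank containing the enzyme. Tell your users that the results represent total concentrations.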